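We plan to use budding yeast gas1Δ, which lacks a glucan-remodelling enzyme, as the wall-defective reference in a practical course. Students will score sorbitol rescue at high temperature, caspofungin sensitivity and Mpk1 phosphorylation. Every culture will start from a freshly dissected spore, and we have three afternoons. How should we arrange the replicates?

Suppressors are the usual worry, but fresh spores give them little time to take over.

More interesting is that your assays all read one consequence, and could share a misinterpretation. In eye imaging, a polarization artifact can show the same false gap in slice after slice. Likewise, glycerol-driven turgor can produce all your phenotypes in yeast whose walls are apparently fortified.

That trap needs the wall defect to be inferred from those phenotypes. Yours is known independently, since Gas1 acts directly on wall glucan and its loss disrupts assembly. You can call the strain wall-defective without glycerol measurements or further crosses.

Use an independent spore clone each afternoon, paired with a wild-type sister. Run all three assays from those cultures, and compare mutant with wild type within each day, counting three biological replicates.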